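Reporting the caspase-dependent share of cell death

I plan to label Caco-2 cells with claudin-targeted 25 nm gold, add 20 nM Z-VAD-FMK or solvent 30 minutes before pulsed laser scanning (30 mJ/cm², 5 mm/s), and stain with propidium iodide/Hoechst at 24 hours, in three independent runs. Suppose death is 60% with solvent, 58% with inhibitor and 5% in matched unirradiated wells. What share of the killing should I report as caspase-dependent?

Z-VAD-FMK has to cross the cell membrane, lose its methyl ester if supplied in the usual form, and then react irreversibly with the active-site cysteine of caspases as they become activated. How completely it blocks them depends on concentration and time. Nanomolar amounts can inhibit some purified caspases, but intact cells normally need roughly 20 to 100 µM.

Your 20 nM is about a thousand times below the bottom of that range. A 30-minute preincubation would be reasonable at the usual dose, but it cannot make up that gap, and most caspase activity would probably continue over the 24 hours. You would therefore expect nearly equal death in the two groups whether the laser kills by direct membrane rupture or largely through apoptosis.

You should not report a caspase-dependent share from these data. The arithmetic gives (60 − 58)/(60 − 5), or about 4%, but that is only the apparent protection from an inadequate dose, and two percentage points could easily be run-to-run variation. You can say that 20 nM Z-VAD-FMK made little difference to death.

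Check whether 20 nM is a unit slip for 20 µM. Then run the experiment at 20 to 50 µM, keeping the inhibitor present throughout, with matched solvent and unirradiated inhibitor wells. Confirm that this dose suppresses caspase-3/7 activity in your Caco-2 cells after an inducer such as staurosporine. The same calculation will then estimate the share of killing that caspase inhibition prevents at 24 hours.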